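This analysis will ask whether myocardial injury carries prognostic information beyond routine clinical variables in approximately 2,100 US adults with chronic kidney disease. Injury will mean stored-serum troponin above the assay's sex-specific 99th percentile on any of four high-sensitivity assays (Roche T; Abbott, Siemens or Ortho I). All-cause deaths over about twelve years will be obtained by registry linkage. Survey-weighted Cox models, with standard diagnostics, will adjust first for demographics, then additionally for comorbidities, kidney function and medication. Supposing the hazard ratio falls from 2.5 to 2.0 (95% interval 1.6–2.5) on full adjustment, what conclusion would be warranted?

These assays respond to circulating cardiac troponin and its fragments. Reduced renal clearance can raise concentrations, particularly of troponin T, so a positive result might merely mark worse kidney disease. If that were the whole explanation, adjustment for kidney function and comorbidity should pull the hazard ratio towards 1. It remains at 2.0, and a residual confounder would need risk ratios of roughly 2.5 to 3.5 with both troponin and death to erase it. Some residual confounding is likely, but that much is improbable.

The four assays also flag overlapping but different people, so the pooled group may mix levels of risk. Nevertheless, all measure cardiomyocyte proteins against their own reference limits. Marginal positives, antibody interference and other errors unrelated to prognosis would generally dilute the association. If none of the assays carried prognostic information, combining them would not double the hazard.

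The warranted conclusion is that myocardial injury, defined as elevation on any assay, independently predicts all-cause mortality in US adults with chronic kidney disease, with about twice the hazard (95% interval 1.6–2.5) after routine clinical adjustment. That estimate applies to the composite definition and does not establish causation, the size of any gain in individual prediction, or a benefit from screening.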